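A microbiologist would expect an enzyme stripped of its catalytic serine to be dead. Yet one such mutant, when overproduced, still supports enough biotin synthesis for bacteria to grow, making the serine seem unnecessary. The cells need only traces of the vitamin. Abundant material and a sensitive test can make a crippled activity look healthy.

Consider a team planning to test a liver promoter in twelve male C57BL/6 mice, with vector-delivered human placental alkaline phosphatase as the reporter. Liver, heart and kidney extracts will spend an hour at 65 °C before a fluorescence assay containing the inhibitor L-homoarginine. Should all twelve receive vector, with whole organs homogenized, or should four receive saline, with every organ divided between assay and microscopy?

The first design also equates damaged with dead, leaving any remainder to be counted as signal. The mouse's own phosphatases, weakened by heat and inhibitor, stand where the mutant did, and fluorescence is the sensitive test. A good liver promoter could be rejected for apparent activity elsewhere. The microbiologist can turn down production of the mutant, but diluting an extract weakens reporter and background alike, so this remainder must be measured.

The second design is better, because mouse kidney in particular can retain high native activity through both treatments. The team should assay both groups together and stain the reserved pieces for reporter. Similarly high kidney readings with negative staining indicate background, and should be excluded with an explanation. Renal expression requires both an excess over saline kidneys and support from staining or reporter mRNA.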